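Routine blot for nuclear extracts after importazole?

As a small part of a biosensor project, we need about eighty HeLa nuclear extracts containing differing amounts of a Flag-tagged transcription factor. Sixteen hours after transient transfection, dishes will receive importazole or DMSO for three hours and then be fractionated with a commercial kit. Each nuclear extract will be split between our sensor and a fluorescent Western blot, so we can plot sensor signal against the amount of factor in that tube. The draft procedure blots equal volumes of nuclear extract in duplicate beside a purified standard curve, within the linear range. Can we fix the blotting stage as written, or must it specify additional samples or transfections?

Start with what each point on the plot needs: a sensor reading and a measurement of the factor in the same tube. Anything that changes how much factor reaches that tube is harmless, because both measurements see the change. We only need to worry about things that make them disagree.

Transfection efficiency varies between dishes, importazole affects many importin-beta cargoes besides yours, and the kit will carry some cytoplasm into the nuclear fraction. If you were claiming that the drug blocks import of this factor, you would need whole-cell samples and fraction markers to separate those effects. Here, factor counts however it arrived, and uneven expression usefully widens the range. Dividing by a loading control would actually distort the quantity you want, so equal volumes are right.

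Next, consider what travels with the extract. Most DMSO and free importazole leave with the medium, washes and cytoplasmic fraction, and traces should not affect a denaturing gel. Nuclear extraction buffer is salty, but it is the same in every extract and is diluted into sample buffer, as in any routine nuclear blot.

The tag and antibody deserve a moment too. Flag antibodies can recognise a few unrelated proteins, but the gel separates these by size, and the purified standard helps locate your band. Any untagged HeLa factor that the sensor recognises would probably be small beside the overexpressed protein, and extra transfections would not measure it. Finally, eighty extracts need several membranes, which will transfer differently. Running standards beside the samples handles that, while duplicates reveal loading errors and the linear range protects against saturation.

Fix the blotting stage as written, without additional samples or transfections. I am confident that equal volumes, run in duplicate against the purified standard, give the measurement your plot needs.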